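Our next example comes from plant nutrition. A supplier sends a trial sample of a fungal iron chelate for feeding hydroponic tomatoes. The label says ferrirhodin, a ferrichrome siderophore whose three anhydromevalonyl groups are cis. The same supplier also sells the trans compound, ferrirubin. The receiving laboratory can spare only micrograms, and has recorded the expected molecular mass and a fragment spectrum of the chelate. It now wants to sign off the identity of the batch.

Either product could pass those checks, since the masses are identical and the chelates fragment similarly. To tell them apart, we need the ligand without its metal.

So we incubate a trial portion in water with excess 8-hydroxyquinoline, thirty minutes at 60 °C. After five chloroform washes, we desalt the aqueous material on C18 and electrospray it. We trap the protonated ligand, m/z 958.47, and fragment it at several normalized collision energies around 35%.

If the label is right, you will see a staircase and little else: 846, 734, 622. Each step is one acyl group, weighing 112.052. If the batch is trans, you will see a crowded spectrum with a tall peak at 828.399. That molecule has ejected hydroxyornithine, 130.074, from its ring and held on to all three acyl groups.

Would a small 828 condemn the batch? No, because cis produces some 828.410 by losing acyl and water. Resolving power near 100,000 tells you which you have.

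Certify the geometry as assigned by MS/MS. Experience with this rule is limited, so an in-between spectrum needs reference compounds.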